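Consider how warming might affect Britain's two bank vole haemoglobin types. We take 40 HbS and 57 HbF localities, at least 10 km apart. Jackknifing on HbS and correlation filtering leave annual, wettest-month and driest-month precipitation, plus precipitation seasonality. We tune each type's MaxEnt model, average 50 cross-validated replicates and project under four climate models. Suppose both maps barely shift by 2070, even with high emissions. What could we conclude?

We first need to ask what could have made the maps move. All four retained predictors describe precipitation, so neither model contains temperature. We could add several degrees to every grid cell, hold rainfall constant, and obtain exactly the same maps. Rainfall may track temperature across Britain today, letting us fit the present distributions well, but we cannot expect that relationship to persist as the country warms. We also chose the variables using HbS alone, so we may have missed what limits HbF.

Averaging 50 replicates and using four climate models cannot repair this, because every run shares the omission. To address warming, we would refit both types with biologically relevant temperature variables, such as the maximum temperature of the warmest month, and check where future conditions exceed the training range.

We could therefore conclude only that projected rainfall changes barely alter suitability as these models define it. Whether warming will leave the two types in place, or favour one at the other's expense, remains untested.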